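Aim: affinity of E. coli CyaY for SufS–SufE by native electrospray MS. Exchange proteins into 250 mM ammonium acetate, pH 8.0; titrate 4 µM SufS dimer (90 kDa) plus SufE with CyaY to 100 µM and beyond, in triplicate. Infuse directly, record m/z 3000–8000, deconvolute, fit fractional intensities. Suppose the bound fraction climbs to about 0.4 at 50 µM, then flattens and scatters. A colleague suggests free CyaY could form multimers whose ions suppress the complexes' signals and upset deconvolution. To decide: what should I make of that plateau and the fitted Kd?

Let's recall where direct electrospray titration works best: a protein at a few micromolar binding a small ligand, whose excess ions lie far from the protein peaks. It assumes that free and bound forms respond similarly and remain cleanly measurable throughout. Our ligand is a 12 kDa protein at 50 to 100 µM or more, so we need to check those assumptions.

CyaY monomers mostly fall below m/z 3000, but leaving them unrecorded doesn't stop them competing for charge. At these concentrations, droplets often hold several copies, which dry into multimers that enter our window. Equal suppression of free and bound SufS–SufE would cancel in the ratio. However, weakened peaks on a crowded background deconvolute unreliably, and minor bound species are easily lost. How large must that error be? For a simple site, 0.4 bound at 50 µM predicts nearly 0.6 at 100 µM, so losing about half the bound signal relative to free would flatten the curve. That is quite plausible here.

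Could the plateau be real, with only 40% of the complex able to bind? It could, but true saturation should approach a steady value smoothly. Flattening that arrives together with scatter points to a failing measurement.

Droplet crowding can also attach CyaY nonspecifically to the complex. That raises the apparent bound fraction, so it doesn't explain the plateau, but it may bias the points just below it.

So our colleague is probably right, and we shouldn't read 0.4 as saturation or stoichiometry. Fitting it as the maximum would make binding look too tight. We should run CyaY alone across the range, inspect the raw spectra, and fit only the clean lower concentrations, using a non-binding reference protein to correct for adducts. A single-site estimate is roughly 70 µM, but we should report only an apparent Kd until calorimetry or another solution method confirms it.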